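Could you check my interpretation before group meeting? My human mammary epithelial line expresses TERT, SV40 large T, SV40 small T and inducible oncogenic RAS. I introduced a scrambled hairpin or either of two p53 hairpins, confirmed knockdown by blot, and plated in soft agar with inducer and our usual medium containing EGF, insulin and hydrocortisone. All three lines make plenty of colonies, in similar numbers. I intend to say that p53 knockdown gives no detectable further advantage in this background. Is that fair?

Yes, that is a fair reading, and you can finish the analysis with the plates you have.

Similar counts can mislead when the controls have working p53, as in mammary cells carrying only TERT, small T and RAS. There, uninterrupted EGF, insulin and hydrocortisone can let the controls grow, and leaving those supplements out for the first three days can expose the difference. Your line also expresses large T, which binds and inactivates p53. Your scrambled control therefore already lacks the restraint that withdrawal would engage, so changing the feeding schedule is unlikely to help.

Apply the same colony size cutoff to every well and express the counts as a fraction of cells plated. Compare each hairpin with scrambled across independent experiments, and show confidence intervals so people can see how large an effect remains possible. Put the knockdown blot beside the counts.

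State on the slide that the cells express large T. Your conclusion applies to that background and leaves open whether p53 restrains transformation when it is functional.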